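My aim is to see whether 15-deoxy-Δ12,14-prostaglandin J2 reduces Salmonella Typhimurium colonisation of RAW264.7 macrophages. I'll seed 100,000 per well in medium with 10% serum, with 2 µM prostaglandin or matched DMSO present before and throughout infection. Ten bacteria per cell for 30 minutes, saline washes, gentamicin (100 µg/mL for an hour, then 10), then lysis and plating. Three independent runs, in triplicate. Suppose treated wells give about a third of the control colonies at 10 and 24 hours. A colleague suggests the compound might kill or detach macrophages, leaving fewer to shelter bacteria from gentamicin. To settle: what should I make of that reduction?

Colony counts measure viable bacteria that were sheltered from gentamicin and remained in the well at lysis. Fewer bacteria per macrophage and fewer intact macrophages would both lower that number, so the colleague's mechanism is possible in principle.

For it to explain the result, however, treatment would have to remove or permeabilise about two thirds of the infected cells by 10 hours. This prostaglandin is an electrophile and can kill macrophages, but that generally requires concentrations around 10 µM or more. At 2 µM in 10% serum, which binds much of the compound, RAW264.7 cells should tolerate it well. A 10 to 20% cell loss would still leave roughly a 2.5-fold reduction per cell. If toxicity were the only effect, treated monolayers would probably be visibly depleted, and the gap would tend to widen between 10 and 24 hours. The steady ratio fits that explanation poorly.

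Direct antibacterial action is also unlikely, since the Salmonella outer membrane excludes such lipids effectively and 2 µM is a very low dose. Matched DMSO accounts for the solvent.

The reduction is best read as a real, roughly threefold decrease in macrophage colonisation, with cell loss unlikely to contribute much. A count of viable adherent cells in parallel infected wells would document this for the colleague. The effect is established by 10 hours, but these time points cannot separate reduced uptake from poorer early survival or replication. Plating just after the first gentamicin hour would help make that distinction.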